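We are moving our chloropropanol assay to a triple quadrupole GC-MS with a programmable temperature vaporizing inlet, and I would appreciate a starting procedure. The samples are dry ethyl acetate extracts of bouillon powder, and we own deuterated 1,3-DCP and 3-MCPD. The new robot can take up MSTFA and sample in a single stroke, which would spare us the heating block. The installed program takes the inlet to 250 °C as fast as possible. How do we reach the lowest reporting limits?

Start the inlet at 60 °C, ramp it at only 2 °C/s to 250 °C, and stay splitless for 120 seconds. MSTFA boils near 130 °C, and rapid heating probably drives it out of the liner before it has finished reacting. A slow climb allows time for reaction, and the hot finish transfers the products.

1. Add both deuterated analogues before extraction, so that they share the analytes' losses and partial conversion. Keep the extracts dry.

2. Fit a deactivated retention gap and use a high-boiling keeper such as propylene carbonate. Set helium to 1.5 mL/min and the initial oven temperature to 60 °C.

3. Have the robot draw 1 µL of MSTFA, 0.2 µL of air and 1 µL of extract.

4. Make a fully derivatized reference from equal volumes of standard and MSTFA, held at 70 °C for 60 minutes. Leave the septum unpierced until analysis, because the derivatives are volatile.

5. Calculate apparent yield as (co-injection area ÷ amount injected) ÷ (reference area ÷ amount injected). Remember that the reference was diluted twofold. Do not use analyte-to-label ratios, which can stay steady while both signals collapse.

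6. Compare the slow ramp with your installed program and with constant temperatures on both sides of 100 °C, using 60 seconds splitless for the constant settings. Inject each about four times. This check matters because the evidence is narrow and other laboratories' results are mixed.

7. Choose by the yield and precision of the limiting analyte. The best constant setting is likely to be near 100 °C and to give under half the reference response. With the ramp, expect roughly half for 3-MCPD and most of the response for 1,3-DCP.

8. Calibrate with the chosen injection, check bouillon spikes at the reporting limit, and run blanks after high standards.

If you need complete conversion, return to vials at about 70 °C for at least 45 minutes. Those extracts do not need a cool inlet.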